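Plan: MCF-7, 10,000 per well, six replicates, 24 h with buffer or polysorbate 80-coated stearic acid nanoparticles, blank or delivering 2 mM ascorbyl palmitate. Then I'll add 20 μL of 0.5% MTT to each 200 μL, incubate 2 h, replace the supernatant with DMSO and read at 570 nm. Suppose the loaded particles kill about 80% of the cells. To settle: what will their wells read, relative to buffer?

My first thought is that 20% survival should give 20% of the signal, but the plate reader measures formazan, whatever made it. Ascorbyl palmitate retains the reducing enediol of ascorbate, which converts MTT to formazan without cells. Since I am adding MTT directly to the treatment medium, the two will share the well for two hours.

Is there enough to matter? At 2 mM in 200 μL, I have 400 nmol of ascorbyl palmitate, against about 240 nmol of MTT. A healthy control well makes very roughly 10 to 20 nmol of formazan. A few percent of the dose could therefore match the entire control signal. Some will oxidise over 24 hours and some will be buried in lipid, but nearly all would have to be unavailable, and encapsulation tends to protect it from oxidation.

Would removing the supernatant rescue me? It removes suspended material, but formazan is insoluble, and whatever deposits on the plastic, cells or settled particles will dissolve in the DMSO. Even a well with no living cells could turn purple. I also wonder about the carrier binding dye or scattering light, but that should be minor after aspiration and dissolution. The blank particles test for those effects, though they lack the reductant and so cannot reveal the main problem.

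I expect the loaded wells to read well above 20%, plausibly near or above the buffer wells, hiding the killing. The exact value depends on how much reductant survives and how much precipitate remains. I would wash the cells gently and add MTT in fresh medium, running cell-free wells with loaded particles through both versions of the procedure. Because cell-associated ascorbyl palmitate can survive washing, I would confirm the kill with a non-redox readout, such as dye-exclusion counts.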